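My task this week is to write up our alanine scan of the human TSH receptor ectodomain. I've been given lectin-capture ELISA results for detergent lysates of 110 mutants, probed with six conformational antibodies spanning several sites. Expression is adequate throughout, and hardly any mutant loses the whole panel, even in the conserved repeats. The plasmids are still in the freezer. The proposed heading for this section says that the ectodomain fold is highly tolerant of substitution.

I can't support that heading yet. Solubilized, lectin-selected receptor may bind well where membrane-associated receptor would fail, hiding most of a region's defects. Evidence for this is limited, so I'll check directly by flow cytometry on fixed, permeabilized cells, including the ELISA passes. With both assays in their linear ranges, I'll calculate 100 × (mutant − mock)/(wild type − mock), flag mutants below 50% for every antibody, and compare region by region. Reproducible disagreements get a surface-delivery test. Meanwhile, I can claim only retained binding after solubilization and lectin capture.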